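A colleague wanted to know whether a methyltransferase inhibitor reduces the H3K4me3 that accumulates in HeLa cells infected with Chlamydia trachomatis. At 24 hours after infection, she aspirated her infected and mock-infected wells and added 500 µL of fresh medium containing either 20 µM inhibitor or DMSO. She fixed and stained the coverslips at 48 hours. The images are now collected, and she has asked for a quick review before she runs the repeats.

Her DMSO comparison is fair, but she has probably weakened the phenotype she wants to inhibit. Fresh medium at 24 hours partly suppresses hypermethylation at 48 hours, possibly by restoring demethylase cofactors. Because every well was fed, her images cannot reveal that loss.

For the repeats, she should dose into the existing medium and keep untouched infected wells. The stock volume is well volume × final concentration / (stock concentration − final concentration), or 1.0 µL of a 10 mM stock here. She should withdraw 100 µL from the well, mix in the stock or DMSO, return it, and rock the plate.

Inhibitor, DMSO, untouched, and fresh-medium-only conditions, infected and mock-infected in triplicate, fill 24 wells. After confirming hypermethylation in untouched infected nuclei, she should compare them with the fresh-medium wells to measure what feeding costs. Comparing them with the DMSO wells checks that dosing preserved the phenotype, which is expected but unproven. Then she can compare inhibitor with DMSO, measuring inclusion fluorescence too, since slower bacterial growth also lowers the mark.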